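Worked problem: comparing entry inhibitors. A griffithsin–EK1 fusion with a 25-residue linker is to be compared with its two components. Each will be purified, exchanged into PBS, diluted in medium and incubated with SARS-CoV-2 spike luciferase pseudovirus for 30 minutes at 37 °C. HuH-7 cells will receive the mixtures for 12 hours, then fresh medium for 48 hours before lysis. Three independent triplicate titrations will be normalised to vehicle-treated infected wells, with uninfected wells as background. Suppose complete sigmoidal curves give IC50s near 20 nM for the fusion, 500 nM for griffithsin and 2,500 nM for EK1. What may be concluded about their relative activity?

I start with the ratios: 500/20 is 25, and 2,500/20 is 125. Complete curves from three independent titrations should resolve differences that large easily.

Luciferase also depends on healthy cells, so I wonder whether toxicity could be posing as entry inhibition. To explain the fusion's advantage, it would have to remove about half the cells' reporter output at 20 nM, after a 12-hour exposure and two days in fresh medium. Griffithsin and EK1 are generally well tolerated at far higher concentrations, joining them adds no obvious membrane-damaging feature, and exchange into PBS removes small purification reagents. A parallel viability plate would be sensible confirmation, but I consider toxicity of that strength unlikely.

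Next I ask whether the gain could just be a matter of counting active units. Griffithsin is a dimer, so inconsistent molar conventions could shift a ratio twofold, well short of 25-fold. The fusion also supplies both inhibitors at once, but simple dose additivity predicts an IC50 of roughly 1/(1/500 + 1/2,500), or 420 nM of each. That is still about twenty times the observed value.

I conclude that the fusion is the most potent inhibitor in this pseudovirus assay, about 25 times as potent as griffithsin and 125 times as potent as EK1, with griffithsin about five times as potent as EK1. The gain fits griffithsin binding spike glycans and holding EK1 near its target. Attributing it specifically to the linkage would take an equimolar mixture of the unlinked components, but the ranking stands without that.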